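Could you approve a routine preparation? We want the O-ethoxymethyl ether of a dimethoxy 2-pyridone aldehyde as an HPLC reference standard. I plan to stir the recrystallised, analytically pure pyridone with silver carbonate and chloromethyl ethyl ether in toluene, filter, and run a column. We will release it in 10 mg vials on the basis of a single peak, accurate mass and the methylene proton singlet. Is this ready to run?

With a standard, people usually fret about impurities carried in from the starting material, but yours is analytically pure.

I am more concerned that only precedent tells you where the new group attaches, and the precedent belongs to different reagents. A preference between two competing atoms depends on how the bond forms, so it can reverse when the reaction partner changes. Silver's preference for oxygen holds for ordinary alkyl halides, whereas your chloride has oxocarbenium character and forms labile acetals, which is probably why it can behave otherwise. The N-isomer could pass all three release tests, including a singlet near 5.7 ppm, and every assignment made against those vials would then be wrong.

Although the evidence covers very little ground, treat a single product from silver carbonate as probably N-alkylated. Simply omitting the silver won't do, because less polar solvents favour nitrogen too. Dissolve a trial portion in dry DMF at 0.3 M, add 2 equivalents of DIPEA and then 3 of chloromethyl ethyl ether, handling it as a volatile carcinogen, and stir for 3 hours at room temperature. Expect about 4:1 O to N. After aqueous work-up, separate on silica, starting with 9:1 hexanes/ethyl acetate.

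Keep the minor isomer out of anyone's synthetic stock, since N-protected derivatives can colour normally with LDA yet fail to add to ketones. Release only the fraction whose methylene carbon lies near 91 ppm, rather than at 71–78 ppm.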